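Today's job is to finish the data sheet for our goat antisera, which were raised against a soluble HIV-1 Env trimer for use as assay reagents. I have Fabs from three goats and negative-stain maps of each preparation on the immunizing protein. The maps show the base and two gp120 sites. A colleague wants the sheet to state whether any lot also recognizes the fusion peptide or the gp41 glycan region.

I cannot write "no" yet, because the immunizing trimer can leave precisely these gp41 antibodies unseen, even when all three goats agree. I will choose a related, stable, native-like trimer they never received that conserves those sites and binds the sera. Each goat's Fabs go onto both trimers separately, under equal conditions, and the sheet will list everything found on either. How often this adds sites is poorly known, so I will check remaining blanks by competition and mark them "not detected with these probes."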